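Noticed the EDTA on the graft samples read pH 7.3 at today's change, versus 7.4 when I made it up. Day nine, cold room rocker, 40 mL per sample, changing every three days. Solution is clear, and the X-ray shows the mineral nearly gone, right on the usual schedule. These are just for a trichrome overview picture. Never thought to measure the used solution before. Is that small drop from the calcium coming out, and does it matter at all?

It doesn't matter, and your samples are fine. A reading of 7.3 is comfortably within the usual working range of about 7.0 to 7.4, and the X-ray shows that decalcification is on schedule.

The calcium may well contribute. At this pH, most of the EDTA still carries a proton, which it releases when it binds calcium, although phosphate and carbonate from the dissolving mineral take up much of that acid. But 0.1 of a unit is also within ordinary variation from meter calibration and measuring at different temperatures, so you can't confidently attribute it to the calcium or use it to track progress. With 40 mL per graft changed every three days, you have plenty of EDTA to spare.

Carry on as usual, with no need to adjust the pH or keep measuring the used solution. Once the X-ray is clear, give them another day or two to catch any last specks that could nick the blade. Then wash well in water or PBS for a few hours before moving to 70% ethanol, since leftover EDTA can precipitate in alcohol, and process for your trichrome as normal.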